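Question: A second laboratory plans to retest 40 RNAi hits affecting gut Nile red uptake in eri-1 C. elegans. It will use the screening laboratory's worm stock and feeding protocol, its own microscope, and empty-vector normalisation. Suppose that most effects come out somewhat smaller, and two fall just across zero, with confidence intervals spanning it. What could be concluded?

Model answer: A difference in microscope brightness is no obstacle, since normalising to controls cancels it.

Hits from a sensitised background are changing sign on retest, which can be meaningful when a treatment's strength or reach has changed. On moving from eri-1 to wild type, a few hits can reverse substantially, possibly because knockdown becomes shallower or misses neurons. Both explanations, however, require a difference in knockdown. These laboratories share one strain and one feeding protocol, so that difference is absent.

The ordinary reading therefore holds. Hits selected for extreme values tend to shrink when remeasured, and estimates near zero can land on either side. Report the clear effects as replicated in eri-1 and the two others as unconfirmed, with no call for dilution or tissue-specific experiments.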